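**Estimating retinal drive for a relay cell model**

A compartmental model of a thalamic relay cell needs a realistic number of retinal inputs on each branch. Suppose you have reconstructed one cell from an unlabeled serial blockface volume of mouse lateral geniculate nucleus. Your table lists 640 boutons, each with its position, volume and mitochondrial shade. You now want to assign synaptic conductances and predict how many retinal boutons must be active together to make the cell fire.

Most modelers would first give every large bouton with pale mitochondria an excitatory retinal conductance. However, interneuron dendritic terminals, called F2 boutons, reach similar volumes and can have pale or ambiguous mitochondria. Each one mistaken for retinal both adds excitation and removes inhibition, distorting the predicted firing.

Establish identity before assigning conductances. Inspect the whole surface of every pale or ambiguous bouton, including small ones. If it both makes and receives synapses, model it as an inhibitory F2 terminal. Trace the others. A parent dendrite with presynaptic sites indicates an interneuron, while an axon with consistently pale mitochondria supports retinal origin.

With N total boutons, R passing candidates and U unresolved candidates, the putative retinal share runs from R/N to (R+U)/N. Simulate both ends. Expect screening to matter most at triads, where a retinal bouton contacts both the relay dendrite and an F2 bouton on it.

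The overcount is unquantified and laboratories report mixed results, so tally how many of your pale boutons prove to be F2.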